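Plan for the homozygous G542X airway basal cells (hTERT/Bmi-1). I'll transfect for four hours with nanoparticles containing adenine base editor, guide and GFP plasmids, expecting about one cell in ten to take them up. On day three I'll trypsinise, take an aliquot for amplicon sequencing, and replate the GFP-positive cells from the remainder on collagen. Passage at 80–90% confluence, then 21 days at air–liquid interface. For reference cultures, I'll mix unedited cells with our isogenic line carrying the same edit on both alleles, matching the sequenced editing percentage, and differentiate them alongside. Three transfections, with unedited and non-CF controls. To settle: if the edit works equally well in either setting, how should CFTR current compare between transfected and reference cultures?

Following the edited alleles, I see that they arise almost entirely in the tenth of cells taking up plasmid. The sequencing aliquot comes from the whole harvest, but only GFP-positive cells go on to form the epithelium. If, for illustration, half their alleles are edited, sequencing reports about 5% while the replated population carries about 50%. My reference would be mixed to 5%.

Could passaging close that gap? Edits are inherited after the plasmids disappear, so edited cells would need a severe growth disadvantage against their equally transfected neighbours. Modest drift is plausible, but a tenfold loss is not.

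Zygosity also differs, since the reference concentrates edits in biallelic cells, while transfection can spread them across monoallelic ones. That could modestly affect current, but much less than sorting does.

I therefore expect clearly greater CFTR current in the transfected cultures, even though the edit works equally well. They will carry up to roughly ten times as many edited alleles, although the current ratio will probably be smaller because transport saturates. I'd sequence the sorted cells, ideally at insert seeding, match the reference to that percentage, and sequence both after recording. Their currents should then be similar.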